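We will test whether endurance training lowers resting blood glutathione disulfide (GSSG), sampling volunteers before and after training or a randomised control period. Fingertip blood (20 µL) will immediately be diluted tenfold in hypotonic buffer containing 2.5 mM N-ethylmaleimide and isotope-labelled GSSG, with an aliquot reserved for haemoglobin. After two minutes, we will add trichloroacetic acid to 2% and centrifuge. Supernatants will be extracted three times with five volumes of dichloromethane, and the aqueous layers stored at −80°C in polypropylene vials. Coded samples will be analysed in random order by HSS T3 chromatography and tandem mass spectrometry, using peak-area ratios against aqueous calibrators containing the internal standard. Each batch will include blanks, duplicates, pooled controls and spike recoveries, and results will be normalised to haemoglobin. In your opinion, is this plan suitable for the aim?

Blood contains far more reduced glutathione than GSSG, so oxidation of even a small fraction during handling could swamp a training effect. Acid precipitation of haemoglobin is a particular hazard, which makes prior thiol blocking essential. As a rough estimate, your 180 µL of buffer supplies 450 nmol of N-ethylmaleimide, against 20 nmol of glutathione and about 100 nmol of accessible protein thiols. That is a comfortable excess. Hypotonic lysis gives immediate access, and two minutes should suffice near neutral pH.

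Lysis also releases glutathione reductase, which could consume GSSG, but N-ethylmaleimide inhibits the enzyme, and the labelled standard is present from the start to track losses. Leftover N-ethylmaleimide could slowly react with the amino groups of GSSG, especially under alkaline conditions. Your short exposure, acidification and subsequent extraction leave little opportunity for that.

Dichloromethane removes excess blocking reagent, but this should not reopen the oxidation problem, because the glutathione is already covalently capped. GSSG is much too polar to follow it into the solvent, and changes in aqueous volume cancel in the isotope ratio. Some trichloroacetic acid will remain and could alter retention or suppress ionisation. The coeluting standard should experience the same effects, which justifies aqueous calibrators, and your spike recoveries would expose a serious mismatch. Polypropylene storage at −80°C poses little concern for this polar analyte.

Fingertip blood can be diluted by tissue fluid, and endurance training expands plasma volume. Either could lower GSSG per volume of blood without changing the red cells. Since most blood glutathione is inside those cells, normalising to haemoglobin addresses both, and you reserve that aliquot before acid precipitates the protein.

I consider the plan suitable and would go ahead as written. I am fairly confident that the risk of a handling artefact creating or hiding a training effect is low, because the thiols are blocked before acidification and the internal standard accompanies GSSG through every later step.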